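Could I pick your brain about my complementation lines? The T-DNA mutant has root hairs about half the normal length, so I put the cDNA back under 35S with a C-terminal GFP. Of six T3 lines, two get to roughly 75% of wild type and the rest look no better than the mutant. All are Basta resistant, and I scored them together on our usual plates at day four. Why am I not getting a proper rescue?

My first suspect is 35S, which can express unevenly in hair cells and is prone to silencing, especially in T-DNA backgrounds already carrying 35S sequences. Basta resistance only shows that the marker works. Next would be the GFP impairing the protein.

Check GFP in young hairs of all six lines. If rescue tracks brightness, expression is probably limiting. Bright lines that fail suggest tag interference or overdose. If all are dark, check the transcript by RT-qPCR.

I'd rebuild using the genomic gene with about 2 kb of native promoter, both untagged and tagged (at the N terminus, if targeting allows), and screen about 20 T1s each. If the untagged version also fails, check a second allele or backcross, since another mutation may contribute.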